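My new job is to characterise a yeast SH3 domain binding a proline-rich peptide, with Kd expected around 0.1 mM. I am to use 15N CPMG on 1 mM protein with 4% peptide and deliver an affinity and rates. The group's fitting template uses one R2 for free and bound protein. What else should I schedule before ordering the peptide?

I should order enough for an HSQC titration to about 95% saturation. With HSP27's α-crystallin domain, a single-R2 fit gives sound shift differences and a Kd about tenfold too large. That may not carry over to an SH3 domain, but comparing my two Kd values will tell me.

If they conflict and binding-site peaks fail to recover, I should recheck concentrations and see whether the lineshapes need a large bound R2 beyond free-bound exchange. Then I can calculate the bound fraction from the titration Kd, freeze it and fit bound R2. I can't assume that this improves the rates.

Why would a good fit miss Kd so badly? Kd depends on free peptide, which I obtain by subtraction. In my sample about nine tenths of the peptide should be bound, so halving the fitted complex raises the free-to-bound ratio roughly tenfold. In HSP27, the shortfall most likely comes from exchange between bound conformations raising R2.

I will book the titration first, and keep the template only if the peaks recover and the affinities agree.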